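A small alteration to a recognition site often weakens recognition without ending it. A plant hormone receptor, for instance, can be remodelled to respond to a synthetic chemical, yet still react to high doses of the hormone, probably through leftover affinity. Anyone who assumes it is insensitive flips a switch that was meant to stay off.

Exercise.

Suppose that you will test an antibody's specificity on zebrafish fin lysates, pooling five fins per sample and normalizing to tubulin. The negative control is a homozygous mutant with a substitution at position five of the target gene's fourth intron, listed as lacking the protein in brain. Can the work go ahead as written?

Solution. This plan also assumes that a lightly altered site goes wholly unrecognised. The splice donor corresponds to the receptor's pocket, and the splicing machinery may still occasionally use it. Any resulting protein would make a specific antibody look cross-reactive. Unlike the hormone, splicing has no dose you can lower.

For this fish that is only a suspicion, but mouse GCN2 offers a precedent: its Atchoum splice allele, reported blank in macrophages, yields protein in fibroblasts with or without UV. Allow for a band until you have blotted wild-type, splice-mutant and validated deletion fins together. If only the deletion lacks it, adopt the deletion as your negative control.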